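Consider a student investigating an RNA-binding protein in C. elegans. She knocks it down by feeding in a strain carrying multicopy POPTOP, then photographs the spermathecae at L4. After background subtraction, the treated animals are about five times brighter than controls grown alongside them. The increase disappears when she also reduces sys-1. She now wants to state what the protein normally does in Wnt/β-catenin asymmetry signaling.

These observations cannot yet distinguish an inhibitor from an activator. LIT-1 promotes signaling by driving POP-1 out of the nucleus, yet its loss makes POPTOP two to three times brighter in the L4 somatic gonad. A bright spermatheca may therefore reflect either stronger signaling or failed export. Dependence on SYS-1 does not settle the matter, because the reporter needs SYS-1 in either case.

The student should first check her own strain with a temperature-sensitive lit-1 allele, shifted a day before imaging, since not all laboratories see the same response. She should then examine GFP::POP-1 and LIT-1::GFP in the spermatheca. More nuclear POP-1 together with less LIT-1 points toward impaired export.

Finally, she needs an outcome that does not involve the reporter. She can treat mothers and count seam cells in their offspring, where 16 per side is normal. A deficit, combined with excess nuclear POP-1, suggests that the protein restrains POP-1 and may assist signaling. Seam cells speak only indirectly for the gonad, and if the measurements disagree, she should leave the protein's role open.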